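A bacterial protein can withstand detergent and strong salt, then come free when the cell wall is digested. It looks chemically bonded to the wall, yet digestion also releases proteins that were only tightly held. Mutants lacking the anchoring enzymes help to distinguish the two.

Biofilm imaging has a related weakness. The slow flow that feeds the bacteria leaves loose clumps lying on the chamber surface, where they are scored as attached growth unless flushed away. In each case, finding material at a structure is taken as proof that it has joined it. We ask rheometry users to keep this in mind with requests like the following.

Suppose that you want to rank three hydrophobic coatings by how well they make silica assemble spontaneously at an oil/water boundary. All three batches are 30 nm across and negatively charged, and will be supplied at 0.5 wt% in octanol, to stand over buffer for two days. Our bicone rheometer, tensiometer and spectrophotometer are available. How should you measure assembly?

Any reading of what collects at that boundary will include particles that merely landed there. Like loose bacteria, they raise the score without attaching. A bicone could therefore award first place to the least stable dispersion. With no equivalent of the flush, you need separate evidence of attachment, as with the wall protein.

Negative silica can be repelled by the interface and still build a sediment whose modulus keeps increasing, probably because octanol takes up water that aggregates the particles. Presaturation may aggravate this.

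Stand each batch for two days in dry, partly wet and saturated oil, and in dry oil over buffer, using our cell's material and oil depth. Monitor haze and supernatant concentration. Measure pendant drop tension at several pH values against a blank, ideally including positive particles as a control. A decrease supports adsorption once impurities are excluded. Compare moduli only for batches with that support, and only before appreciable deposition, starting with dried oil if water promotes settling.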